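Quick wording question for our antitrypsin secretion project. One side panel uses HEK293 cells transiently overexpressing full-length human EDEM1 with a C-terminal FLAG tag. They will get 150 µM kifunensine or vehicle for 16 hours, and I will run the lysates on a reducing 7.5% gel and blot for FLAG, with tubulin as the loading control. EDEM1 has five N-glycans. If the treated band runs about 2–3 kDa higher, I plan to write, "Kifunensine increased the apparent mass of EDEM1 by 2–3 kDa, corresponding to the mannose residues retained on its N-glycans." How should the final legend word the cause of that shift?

The arithmetic is plausible but demanding. Each mannose adds 162 Da, so 2–3 kDa requires roughly twelve to eighteen extra residues, or about three per glycan with all five sites occupied. Kifunensine at this dose should preserve largely Man9 structures, so the vehicle protein would have to average around Man6. That is possible, but a FLAG blot does not establish it, and glycans do not retard migration strictly in proportion to their mass.

The routine objections carry little weight. A 7.5% gel can resolve this difference between adjacent lanes, tubulin should expose gross lane distortion, and sixteen hours allows substantial replacement of a short-lived protein. Reduction removes disulfide isomers from consideration.

The weaker assumption is that both lanes contain the same polypeptide with the same number of glycans. EDEM1 undergoes incomplete signal sequence cleavage, giving soluble and membrane-anchored forms, and a C-terminal tag detects both. A retained signal sequence would contribute a few kilodaltons, and one additional occupied glycosylation site about two. Because kifunensine also inhibits glycoprotein degradation, it could enrich a heavier form that is normally cleared. The resulting blot could look exactly as you expect.

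Retained mannose remains the likeliest contributor, but "corresponding to" assigns it the entire shift. That claim would require, at minimum, that the bands converge after deglycosylation. A side panel does not need so strong a claim.

Write, "Kifunensine increased the apparent mass of EDEM1-FLAG by approximately 2–3 kDa, consistent with inhibited mannose trimming; the molecular basis of the shift was not determined." I think retained mannose probably contributes, but enrichment of a different EDEM1 form is a real risk that this blot cannot exclude.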